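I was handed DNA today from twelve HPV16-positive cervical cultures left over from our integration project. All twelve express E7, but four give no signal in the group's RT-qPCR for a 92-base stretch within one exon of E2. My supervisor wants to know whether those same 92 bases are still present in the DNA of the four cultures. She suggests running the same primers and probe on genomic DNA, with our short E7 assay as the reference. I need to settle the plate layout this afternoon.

My first thought is to ask what a target this small could miss. If I had to decide whether these cultures carried integrated virus, it could miss plenty, since breaks elsewhere between E1 and L1 would leave it amplifiable. I would then cover that whole region with 1–2 kb amplicons and look for any that dropped.

But I have been asked about these 92 bases, and the assay spans exactly those. A break somewhere else cannot change the answer. Her suggestion is the direct measurement, so I will follow it.

I will run E2 and E7 in triplicate, with a standard curve for each and no-template wells. Intact HPV16 DNA will show me what a ratio of one looks like, and the eight expressing cultures will serve as further positives.

If E7 amplifies and E2 does not, I will report that no intact copy of the target was detected. If both amplify, I will report that the stretch is present and give E2/E7 as the share of viral copies retaining it.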